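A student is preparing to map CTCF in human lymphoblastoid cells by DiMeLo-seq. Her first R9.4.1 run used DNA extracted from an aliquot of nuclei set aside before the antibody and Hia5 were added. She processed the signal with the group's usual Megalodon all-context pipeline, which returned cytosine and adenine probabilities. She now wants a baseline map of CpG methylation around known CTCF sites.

Nanopore current depends on several neighbouring bases at once. The evidence for methylation at a CpG therefore reflects both the cytosine and any modifications close to it. A caller can interpret that evidence reliably as long as the neighbours do not disturb the patterns it relies on.

It follows that trouble can arise once Hia5 has deposited 6mA near CpGs. On such R9.4.1 reads, Megalodon's all-context model loses considerable CpG accuracy, and Nanopolish or nanoHiMe should supply those calls.

This aliquot, however, never met Hia5, and human DNA has negligible 6mA of its own. The interfering shift is absent, and Megalodon performs well under these conditions. The presence of adenine probabilities in the output only reflects what the model was built to report.

She can keep her existing calls. At each CpG, she should apply the usual confidence filter and divide the methylated calls by the sum of methylated and unmethylated calls. After removing poorly covered positions, she can average these fractions by distance from the CTCF motif to obtain her baseline.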